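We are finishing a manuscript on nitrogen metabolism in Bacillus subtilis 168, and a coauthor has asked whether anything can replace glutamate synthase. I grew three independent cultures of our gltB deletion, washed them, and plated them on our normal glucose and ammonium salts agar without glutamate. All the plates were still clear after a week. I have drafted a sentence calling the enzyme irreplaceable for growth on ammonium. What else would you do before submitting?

A selection plate reveals only those mutants that can grow at the substrate concentration it contains. Normal agar provides enough ammonium for the efficient native pathway, but a makeshift route can need several times more. B. subtilis has such a route, through reversed aspartase and aspartate transaminase, so further replicates of your plates could all give the same false negative.

First, and above all, repeat the selection on glucose minimal agar with 134 mM ammonium sulphate, which supplies 268 mM ammonium, plus 74 mM urea. Include your normal recipe and each addition by itself. The ammonium increase should matter most, with urea helping further.

Second, use roughly 10⁷ washed cells per plate and allow at least eight days at 37°C. Save colonies appearing around day three and those that follow later. Supplement LB with glucose when maintaining them, or any fumarase mutants will struggle. Should nothing grow, move towards the most ammonium the wild type tolerates before trying larger populations or passaging.

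Third, sequence early and late isolates. Expect many to have inactivated AnsR, which represses aspartase, with or without a fumarase defect. Examine coverage too, as a variant list can miss amplifications.

Fourth, introduce the changes into the clean parent, one at a time and combined. Plot growth rate against ammonium from about 0 to 300 mM, including the wild type. Expect the bypass to be less efficient and to do best at roughly 150 mM. Even if a complete reconstruction grows on your original agar, that does not make the agar suitable for selection.

Fifth, repeat the successful plating with aspartase deleted. If suppressors no longer appear, they require it under those conditions.

Be cautious about explaining why the medium works. Improved mutant growth, residual parental growth and osmotic effects have not been disentangled, and an osmotically matched control addresses only the last. For now, your sentence should say that no suppressors were recovered within a week at the stated ammonium concentration.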